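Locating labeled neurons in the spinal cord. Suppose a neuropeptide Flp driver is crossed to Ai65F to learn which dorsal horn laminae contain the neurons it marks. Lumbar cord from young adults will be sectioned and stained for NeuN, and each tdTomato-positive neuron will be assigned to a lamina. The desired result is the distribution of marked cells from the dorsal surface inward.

Ai65F needs special care in the gut, bladder and trachea, where consistent, though purely qualitative, imaging shows many blood vessels glowing without Flp. The spinal cord belongs to the central nervous system, which is essentially free of that background. The question also concerns only marked neurons, so nothing depends on whether dark cells express the gene.

Ordinary counting is therefore appropriate. Sample sections at regular intervals, draw the laminar boundaries, and count cells containing both tdTomato and NeuN. Divide each lamina's count by that animal's total, and report these fractions as the distribution of driver-labeled neurons.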